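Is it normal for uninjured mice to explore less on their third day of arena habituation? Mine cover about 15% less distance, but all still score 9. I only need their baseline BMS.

Yes, that's normal. Mice explore less as an arena becomes familiar, so a 15% drop by the third day is just the habituation you were aiming for. The BMS rates how they walk, including stepping, coordination, paw position, trunk stability and tail position, so distance doesn't enter into it. With every mouse at 9, you can take that as your baseline.

If you haven't formally recorded it yet, do the standard four-minute session with two raters, noting the left and right scores and the subscore, which should be 11 or close to it. Use the same arena, lighting and time of day that you'll use after injury. There's no need for more habituation, which may only make them more inclined to sit still.

The one practical catch is that you need enough walking to judge coordination, meaning at least three passes of about three body lengths at a steady speed. If a mouse settles at the edge, a light tap on the arena wall usually gets it going, though you shouldn't score a startled dash. Start watching as soon as it goes in, since the first minute or two tends to give the best passes.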